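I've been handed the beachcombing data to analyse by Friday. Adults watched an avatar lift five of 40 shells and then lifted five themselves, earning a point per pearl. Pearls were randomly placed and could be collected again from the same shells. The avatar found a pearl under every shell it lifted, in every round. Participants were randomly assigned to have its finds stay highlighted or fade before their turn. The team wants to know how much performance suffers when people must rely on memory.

My first thought is whether fading could change what people try to do. When a demonstration contains failures, hiding it can lead a minority to reproduce the lot, and their repeated failures pass for forgetting in the group mean. With data like that, I would classify each person's strategy first.

Here, though, the avatar never lifted an empty shell. There are no failures to repeat, and lifting the same five shells is the best possible play. Someone bent on imitation and someone bent on pearls will make identical choices and both get full marks. Exact copying cannot create a deficit, and removing copiers would only discard the best performers.

I'll do the ordinary comparison, then. For each participant, I'll calculate mean pearls per round and the mean number of demonstrated shells omitted. I'll compare the two groups on those measures, with participants as the unit of analysis, and give 95% confidence intervals. The highlighted group provides the baseline for slips and idle exploration. I'll report the difference as the cost of relying on memory in this task.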